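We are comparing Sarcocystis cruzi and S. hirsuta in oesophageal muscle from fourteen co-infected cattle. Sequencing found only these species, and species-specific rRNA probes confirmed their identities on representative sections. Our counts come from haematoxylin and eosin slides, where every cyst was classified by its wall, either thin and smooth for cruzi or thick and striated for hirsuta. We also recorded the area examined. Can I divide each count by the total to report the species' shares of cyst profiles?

Yes, dividing by the total is appropriate here. That calculation becomes misleading when the counts come from species-specific probes, which can leave parasites unlabelled in co-infected tissue even after passing their controls. Such counts need checking against a genus-wide probe on an adjacent section. Your counts come from a routine stain, and every cyst was assigned by its wall. Probe sensitivity never entered the numbers, and your two categories already add up to all the cysts seen, so a genus hybridization is unnecessary.

You can proceed in the usual way.

1. For each animal, add up the cruzi profiles, C, and the hirsuta profiles, H, over the same fields. Use fields chosen without regard to their contents, and avoid counting one cyst again in consecutive sections.
2. Divide C and H by the muscle area examined. Report these densities, because identical shares can come from very light and very heavy infections.
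3. Calculate the cruzi share as C/(C + H) and the hirsuta share as H/(C + H). Show the raw counts beside them, so that readers can see which percentages rest on few cysts.
4. Plot all fourteen animals and summarize their shares with a mean and confidence interval. Treat the animal as the replicate, for example by resampling whole animals in a bootstrap, since fields from one oesophagus are not independent.
5. Describe a species as predominant on average if the interval for its share lies above half, and mention any animals that go the other way.

Keep the description you proposed, shares of cyst profiles, because larger cysts are more likely to be cut by a section. The result describes the composition of the sampled muscle. It does not show whether the species compete, as you do not know when or in what order the cattle acquired them.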